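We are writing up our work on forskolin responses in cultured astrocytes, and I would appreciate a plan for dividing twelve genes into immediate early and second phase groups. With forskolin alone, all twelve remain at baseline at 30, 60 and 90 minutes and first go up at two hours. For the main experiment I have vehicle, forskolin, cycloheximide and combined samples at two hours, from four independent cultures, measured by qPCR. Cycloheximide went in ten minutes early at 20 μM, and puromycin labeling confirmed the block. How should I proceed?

Classify the genes from the two-hour samples you already have, using the standard comparison with and without cycloheximide.

Two-hour data are deceptive for genes that switch on substantially earlier. Those can be inhibited at first and then regain the lost ground, probably because the drug activates stress kinases and prevents feedback repressors from being made. Your genes are still at baseline at 90 minutes, so two hours is their onset. An earlier sample would contain no induction to inhibit. Their slow start doesn't decide the class either, since some immediate early transcripts rise this late.

1. Check that the drug-only and combined samples had equal total exposure to cycloheximide, and that your reference genes are stable across treatments.
2. Convert the qPCR results to linear relative expression. Label vehicle U, forskolin S, cycloheximide C and the combination B.
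3. Keep genes for which S significantly exceeds U in this experiment. Otherwise the ratio will mostly reflect noise.
4. Work out 1 − (B − U)/(S − U) for each culture, and summarize this fractional inhibition with its uncertainty.
5. Work out 1 − (B − C)/(S − U) as well. This treats the drug's own effect as additive. Flag genes that change category between the two formulas.
6. Assign genes with less than 20% inhibition to the immediate early group, including superinduced genes, which give negative values. Assign those at 20–80% to probable second phase. Assign those above 80% to clear second phase, provided cycloheximide alone has no effect.
7. Plot the four conditions next to the forskolin time course, so readers can see that you tested each gene as it first rose.

In the paper, describe the thresholds as conventions and identify any borderline genes. For partly inhibited genes, say only that full induction appears to need new protein.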